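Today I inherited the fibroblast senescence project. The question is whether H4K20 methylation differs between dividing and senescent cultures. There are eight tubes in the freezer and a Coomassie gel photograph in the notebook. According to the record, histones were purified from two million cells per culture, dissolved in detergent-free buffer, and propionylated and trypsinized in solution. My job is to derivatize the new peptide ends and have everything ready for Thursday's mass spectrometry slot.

Do I need extra phenyl isocyanate? I would if these peptides had come out of gel slices, where the ordinary dose labels incompletely and I would choose 5% for 90 minutes. Mine are clean solution digests, so that concern doesn't apply.

I'll stay with the normal recipe. In the hood, I'll add 3 µl of fresh 1% (v/v) reagent in acetonitrile to 10 µl of peptides at pH 8.5, then allow 60 minutes at 37 °C. Afterward I'll acidify, desalt and search with the label as variable, as I always do.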